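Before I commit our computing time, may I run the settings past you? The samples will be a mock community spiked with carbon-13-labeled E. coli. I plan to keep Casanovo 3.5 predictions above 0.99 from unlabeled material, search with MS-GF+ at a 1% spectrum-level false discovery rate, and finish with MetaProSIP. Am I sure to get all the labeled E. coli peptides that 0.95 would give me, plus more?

You should get more overall, but you will not keep every one. The higher cutoff removes some useful sequences. It also removes same-mass variants that would otherwise outscore E. coli peptides, so those peptides regain their spectra. In this kind of mock community, with your software, the gains outweigh the losses, leaving about a tenth more labeled reference-matching peptides than at 0.95.

Treat that figure as approximate, and do not read a few missing peptides as failure. Your filter comes before the search, where it belongs, so go ahead with 0.99.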